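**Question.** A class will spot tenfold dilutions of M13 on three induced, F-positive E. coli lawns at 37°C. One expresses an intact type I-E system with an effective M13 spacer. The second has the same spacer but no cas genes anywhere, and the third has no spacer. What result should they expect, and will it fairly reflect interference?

**Model answer.** A mutant is being scored under conditions suited to its parent, which can hide responses below the test's threshold. Thus a guidance protein dose that repels some neurons leaves other responsive neurons evenly spread. With CRISPR, a weakened Cascade can hinder plasmids yet permit normal plaquing, probably because repeated infections mask it.

Such concealment requires some residual activity to conceal. Without any cas genes there is neither Cascade nor Cas3, so the difference really is all or none.

The class should count plaques as usual, and expect at least 10,000-fold fewer on the intact strain, with similar high titres on the other two. That fairly reflects interference.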